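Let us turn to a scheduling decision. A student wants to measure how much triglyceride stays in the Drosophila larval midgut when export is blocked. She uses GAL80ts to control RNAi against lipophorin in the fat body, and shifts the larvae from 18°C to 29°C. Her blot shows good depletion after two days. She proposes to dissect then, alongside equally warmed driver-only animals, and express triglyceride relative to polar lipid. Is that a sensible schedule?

She should harvest at two days, just as she proposes. A long induction is a problem when export is stopped with dominant-negative dynamin in enterocytes. There, droplets build within 3 to 6 hours and dwindle by 24, possibly because absorption also suffers, so we collect at about 6 hours. But she is removing lipophorin, the carrier itself, and that produces sustained retention. Cutting her induction short would only risk incomplete knockdown. She can dissect when the protein is depleted and compare her normalised triglyceride with the controls in the ordinary way.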